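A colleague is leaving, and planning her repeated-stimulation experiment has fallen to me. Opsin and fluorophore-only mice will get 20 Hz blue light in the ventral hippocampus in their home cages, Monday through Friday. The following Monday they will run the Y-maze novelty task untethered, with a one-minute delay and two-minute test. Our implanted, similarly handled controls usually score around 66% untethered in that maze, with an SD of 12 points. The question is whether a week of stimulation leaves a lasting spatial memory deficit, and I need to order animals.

Blue light and a novelty maze together make me stop and check the timing. A borrowed baseline can fail when light is delivered during the delay and test, because even opsin-free mice may then explore both arms about equally. The likely explanation, still unproven, is that flashes distract them while their exploration is being measured.

Here the last pulse comes on Friday and the maze comes on Monday, with no cable attached. Nothing flashes during sampling, waiting or scoring. The maze session matches the ones behind our usual figure, so I will plan from 66%. I have no reason to mark it down or to pilot different illumination schedules.

I start by fixing the score as time in the novel arm divided by time in the novel and familiar goal arms together. Chance is 50%, so controls should have a margin of 16 points.

Next I choose the smallest effect worth finding. A lasting deficit could well be partial, so I will aim to detect the loss of half that margin. This gives D = 0.5 × (66 − 50) = 8 points.

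Then I work out the group size. For 80% power with a two-sided test at 5%, I need roughly 16 × SD²/D², which is 16 × 144/64, or 36 mice per group. Complete loss would need only about 9, but that would leave us likely to miss a moderate impairment. I will order 36 per group plus spares for failed surgeries.

Both groups will get identical home-cage light and handling. I will randomise the virus assignment, interleave the groups on maze day, and have the videos scored blind.

Once the data are in, I will confirm that the new controls exceed 50%, as I would for any preference assay, and then compare the groups. A lower score in the opsin mice can be read in the usual way, as a lasting effect of stimulation on novelty preference.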